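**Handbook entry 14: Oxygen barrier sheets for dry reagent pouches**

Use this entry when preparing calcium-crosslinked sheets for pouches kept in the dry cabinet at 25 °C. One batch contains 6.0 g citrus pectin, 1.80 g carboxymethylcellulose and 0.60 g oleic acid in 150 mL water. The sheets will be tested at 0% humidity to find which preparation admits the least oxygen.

Most people reach for calcium chloride and adjust its amount. That misses the lower dry oxygen permeance that propionate or acetate delivers at the same calcium level.

1. **Weigh 708 mg anhydrous calcium propionate (3.8 mmol).** It gives a higher casting pH than chloride, which possibly promotes crosslinking. Stay at this dose, because excess calcium can split the sheets.
2. **Prepare a parallel batch with 422 mg anhydrous calcium chloride.** Outcomes differ from lab to lab, so we need an equimolar reference.
3. **Add each salt in 50 mL water at 75 °C and stir hard for 30 minutes.** Stirring distributes the calcium evenly.
4. **Cool, cast at 1.2 mm and dry at 40 °C for 18 hours.** Repeat until each salt has at least four independent sheets, so that scatter can be judged.
5. **Compare dry permeance multiplied by thickness.** Otherwise a thicker sheet can pass for a better material.
6. **Choose the salt.** Without a clear difference, exclude leaks, pinholes, cracks and the detection limit before accepting chloride. When propionate's advantage exceeds the scatter, use it for the pouches.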